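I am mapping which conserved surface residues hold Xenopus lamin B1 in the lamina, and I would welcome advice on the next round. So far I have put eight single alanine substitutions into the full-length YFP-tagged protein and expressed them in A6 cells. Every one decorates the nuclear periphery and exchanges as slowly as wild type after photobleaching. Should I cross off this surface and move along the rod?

Peripheral signal and slow exchange can both arise from a B-type lamin's farnesyl anchor, even when its protein contacts are weak. Your screen could therefore have passed over the residues you want.

Before moving on, rebuild wild type and all eight mutants with serine replacing the CaaX cysteine. Test this series beside the originals in A6 cells of similar brightness. Expect even wild type to show a weaker rim without its lipid, and use it as the baseline for the unanchored series.

Record localization after 24 and 48 hours. Then bleach the rim, nuclear interior and cytoplasm separately, and compare mobile fractions, (plateau − postbleach)/(prebleach − postbleach), within each compartment. Pursue any mutant that is more mobile or more cytoplasmic than its baseline, and confirm its assembly defect using purified protein.

This concern rests on limited work in flies, and the two series will show whether it applies to your frog mutants. Lower a residue's priority only when it looks normal in both, bearing in mind that the cells' own lamins may still support it.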